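How much do you trust the word "off"? In yeast, a potent enzyme can stunt growth even when its gene is repressed by glucose. The switch probably leaks, and a few enzyme molecules can modify many targets, so the intended control plate is really a low dose.

People seem to leak too. Volunteers adapting to a rotated cursor are told to stop aiming on occasional trials, but probably continue a little, inflating estimates of unconscious learning. The mechanisms differ, yet each reference condition retains what it was meant to exclude.

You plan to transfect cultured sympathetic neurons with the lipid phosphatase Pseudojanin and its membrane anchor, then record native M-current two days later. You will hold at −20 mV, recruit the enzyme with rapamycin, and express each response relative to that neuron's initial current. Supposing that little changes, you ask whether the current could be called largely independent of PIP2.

Your reference also contains the agent under test, and a sensitive target can magnify its slightest action. The period before rapamycin is your glucose plate. If the current is already suppressed then, you could mistake strong dependence for none.

Pseudojanin works without being recruited, and with its anchor can almost silence KCNQ1/KCNE1 in cell lines. Others use it successfully with KCNQ channels, so for your neurons I only suspect trouble. Please compare pre-rapamycin current density against dead Pseudojanin plus anchor, two minutes after break-in, in 10–25 fluorescent neurons per group. Keep those with feeble currents. If the active group starts lower, report that, and read your ratio as describing only the remainder.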